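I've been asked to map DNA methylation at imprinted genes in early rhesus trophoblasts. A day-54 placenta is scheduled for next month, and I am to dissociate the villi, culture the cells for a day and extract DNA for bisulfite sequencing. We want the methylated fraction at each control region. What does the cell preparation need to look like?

Every attached cell will contribute DNA, so I need uniform cultures. My instinct is to stop digesting early to avoid stroma. But in rhesus villi this age, vimentin-only cells stay near 1% after Percoll and plating, whether harvested early or late. Mild trypsin rounds 1–3 give only about 40% cytokeratin 7-positive, vimentin-negative cells, while rounds 4–8 give over 90%. The gap consists of unidentified cells carrying both markers, which cytokeratin staining alone wouldn't distinguish. I'll run eight rounds, pool the last five, and stain a spare well for both markers before extracting.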